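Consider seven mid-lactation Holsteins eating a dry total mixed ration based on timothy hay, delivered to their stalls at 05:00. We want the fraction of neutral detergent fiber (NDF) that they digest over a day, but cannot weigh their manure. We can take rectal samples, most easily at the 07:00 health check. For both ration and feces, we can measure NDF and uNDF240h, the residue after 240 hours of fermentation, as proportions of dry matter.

Most people would simply analyze the 07:00 samples. But consider the balance. Daily uNDF240h eaten equals that excreted, so fecal mass / intake = diet uNDF240h / fecal uNDF240h. Therefore:

Digested fraction = 1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)

This requires daily average concentrations. Fecal uNDF240h swings proportionally more than NDF, so the result follows it, typically lowest 0–4 hours after feeding and near its peak at 12. Sample for three days at 13:00 (hour 8), or average 17:00 and 05:00, whose errors roughly cancel. Evidence is sparse, so verify against round-the-clock composites.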